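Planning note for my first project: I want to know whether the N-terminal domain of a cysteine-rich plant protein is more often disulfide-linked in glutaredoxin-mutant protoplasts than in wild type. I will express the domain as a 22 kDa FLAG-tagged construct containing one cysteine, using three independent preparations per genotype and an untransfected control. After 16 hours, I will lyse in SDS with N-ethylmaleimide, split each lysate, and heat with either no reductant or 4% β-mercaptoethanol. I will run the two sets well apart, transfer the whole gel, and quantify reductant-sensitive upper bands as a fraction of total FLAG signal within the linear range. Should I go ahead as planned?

With one cysteine, our domain cannot form an internal disulfide, so we have no subtle change in compactness to resolve. A link to another copy moves it from 22 to about 44 kDa, and even a small partner protein adds around 10 kDa. Both shifts are easy to see, and transferring the whole gel keeps larger partners in the count. Glutathione adds only 0.3 kDa, so that adduct will run with the monomer. It may well change in a glutaredoxin mutant, but for measuring linkage to other proteins, it belongs in the unlinked pool where we will count it.

Could the bonds form after lysis? At the usual tens of millimolar, N-ethylmaleimide greatly exceeds the thiols in a diluted lysate and caps exposed cysteines within seconds near neutral pH. SDS exposes them and disables the enzymes, while air oxidation between dilute proteins is far slower. The 4% mercaptoethanol, about 0.57 M, then overwhelms the leftover blocker. It can diffuse a few millimetres during a run, but our two sets are well apart.

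Upper bands could also be aggregates or antibody background, which the reduced halves and untransfected control identify. Transfection efficiency will vary, but taking a fraction within each lane removes differences in loading and in the number of expressing cells. Large species may transfer less efficiently than monomer, which affects the absolute fraction but applies to the same bands in both genotypes. Sixteen hours is long compared with cellular thiol exchange, and three independent preparations should reveal a substantial difference, though perhaps not a subtle one.

None of these poses much risk of a misleading comparison of how often the domain is disulfide-linked to another protein, so we go ahead as planned.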